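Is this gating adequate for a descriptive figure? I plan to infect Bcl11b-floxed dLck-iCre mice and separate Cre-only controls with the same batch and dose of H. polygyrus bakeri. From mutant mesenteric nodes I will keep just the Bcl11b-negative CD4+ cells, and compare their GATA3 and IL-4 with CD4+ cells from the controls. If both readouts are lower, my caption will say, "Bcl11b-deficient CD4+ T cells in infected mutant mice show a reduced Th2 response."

Yes, that gating supports that caption.

The trouble with this strain comes when people take the remaining Bcl11b-positive cells, the escapers, as their normal reference. In the mesenteric nodes during this infection, escapers have a Th2 defect resembling that of the deleted cells. Finding little difference between them invites the false conclusion that Bcl11b has no cell-intrinsic role.

Your reference comes from separate mice with the same infection, and you are gating the escapers out. However poorly they respond, they contribute to neither of the values you compare. Your caption also simply describes the cells in the mutant animals. A claim about whether the defect arises within those cells would call for something like a mixed bone marrow chimera, but a description needs no such experiment.

Process both groups together and apply the same GATA3 and IL-4 gates. For each mouse, report the proportion of gated CD4+ cells that are GATA3-high and the share of those making IL-4. If the mutant values are lower, use the caption as written.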